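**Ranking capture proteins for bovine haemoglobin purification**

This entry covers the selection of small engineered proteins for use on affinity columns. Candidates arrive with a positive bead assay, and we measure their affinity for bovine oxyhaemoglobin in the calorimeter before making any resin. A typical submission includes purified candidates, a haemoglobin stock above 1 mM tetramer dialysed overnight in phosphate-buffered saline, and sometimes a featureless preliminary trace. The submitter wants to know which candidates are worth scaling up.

1. **Replace concentrated oxyhaemoglobin that has stood overnight without reductant, along with any candidate dialysed beside it.** Such material can give false negatives even when refrigerated, probably because superoxide and peroxide from autoxidation attack surface residues. A normal haem spectrum does not clear it, and later reduction may not rescue it.

2. **Protect the fresh proteins throughout dialysis.** This is the critical step. Add 70 μL of neat β-mercaptoethanol per litre of phosphate-buffered saline (1 mM) just before use, and dialyse both partners against a large excess overnight at 4 °C. Keep the dialysate so that dilutions and blanks match.

3. **Titrate at 25 °C.** Deliver 2 μL portions of about 1.3 mM tetramer (5.2 mM haem) into 130–200 μM candidate. These concentrations suit low-micromolar affinities.

4. **Subtract a complete titration of haemoglobin into dialysate.** Dilution dissociates tetramers and contributes its own heat. Expect 0.5 tetramers per candidate where each αβ dimer binds one.

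5. **Confirm in the opposite direction.** Gel-filter both proteins into a common buffer, inject 600–800 μM candidate into 20–40 μM haemoglobin without delay, and subtract a candidate-into-buffer run. Affinities should be similar, although poorly soluble candidates may not reach saturation. Because it avoids concentrated storage, use this route without reductant for candidates that require disulphides.

6. **Investigate flat traces in order.** Review handling and run a known binder against the same haemoglobin first. Then change the temperature, since binding enthalpy may be near zero. Finish with a pull-down or NMR, which can reveal binding that gives no heat above background.

The need for reductant is a qualitative finding from one receptor system, and may differ for bovine haemoglobin. Check it by comparing protected and unprotected stocks with a known binder. Neither EDTA nor other reductants have been shown to serve instead.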